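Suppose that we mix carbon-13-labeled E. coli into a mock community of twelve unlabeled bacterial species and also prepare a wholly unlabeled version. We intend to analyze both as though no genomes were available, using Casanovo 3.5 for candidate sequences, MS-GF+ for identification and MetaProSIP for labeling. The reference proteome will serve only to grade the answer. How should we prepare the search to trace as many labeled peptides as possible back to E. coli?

Begin with how a label acquires a sequence.

1. Casanovo makes a prediction from each spectrum of the unlabeled mixture. Even for pure E. coli, unfiltered output holds roughly ten non-reference peptides per reference peptide.

2. Some predictions have the same mass as a reference peptide, so they compete for its spectra. Sequencing error is their likely, though unproven, origin.

3. MS-GF+ awards each spectrum to the highest scorer. In a permissive database, variants win some of these contests.

4. MetaProSIP can report labeling whichever sequence wins, but a variant no longer matches the E. coli reference. False discovery control only accepts or rejects the winner, and deleting that winner restores nothing if only top matches were saved.

5. The variants should therefore leave before the search. Raising the Casanovo cutoff removes mostly non-reference sequences, giving:

Net gain = labeled reference peptides newly found − labeled reference peptides lost.

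Moving from 0.95 to 0.99 incurs some losses but nets about a tenth more in this kind of mixture. So build the database from predictions above 0.99, then search at a 1% spectrum-level false discovery rate.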